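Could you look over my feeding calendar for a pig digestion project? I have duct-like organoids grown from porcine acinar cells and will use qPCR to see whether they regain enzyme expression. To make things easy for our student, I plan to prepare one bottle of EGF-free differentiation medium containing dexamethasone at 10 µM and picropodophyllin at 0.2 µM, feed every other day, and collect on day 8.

Prepare two bottles. Use your drug-containing medium on days 0 and 2, then replace it entirely on days 4 and 6 with medium lacking both dexamethasone and picropodophyllin. In mouse organoids, this pair gets acinar recovery started but later curbs enzyme expression. Constant dosing still reduces Krt19 and Mki67, which makes the shortfall easy to miss.

The timing may differ in pigs, so keep some wells on your original calendar and some without either drug. Let amylase and CPA1 expression on day 8 determine which calendar your student follows.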